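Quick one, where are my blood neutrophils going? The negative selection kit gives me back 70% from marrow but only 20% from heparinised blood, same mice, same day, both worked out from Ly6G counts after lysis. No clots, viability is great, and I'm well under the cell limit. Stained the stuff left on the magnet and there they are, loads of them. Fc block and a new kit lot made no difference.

My best bet is that platelets are coating your neutrophils and dragging them onto the magnet. Heparin allows platelet activation and P-selectin binding, and the resulting complexes can be caught by the depletion reagents. Marrow has far fewer platelets, and Fc block wouldn't prevent it.

1. Stain the retained and recovered fractions for Ly6G and CD41. Much more CD41 on the retained neutrophils supports this explanation.
2. Switch to EDTA at about 5 mM final, since P-selectin binding needs calcium. Draw smoothly, mix immediately, and keep 1 to 2 mM EDTA in the buffers. Splitting one bleed between EDTA and heparin gives you a direct test.
3. Remove free platelets before adding the cocktail, using one or two washes at 150 to 200 × g for ten minutes. Keep the supernatants until you have counted.
4. Spins won't remove bound platelets, so if complexes persist, depleting the donors' platelets may improve recovery. With ethics approval, give anti-GPIbα, about 2 µg/g intravenously, several hours to a day before bleeding. Pilot against isotype controls, checking platelet counts, recovery and activation. Depleted mice bleed easily, and human FcγRIIA transgenics risk shock. Skip this if you need their platelets or native complexes.
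5. If CD41 is similar in both fractions, compare CD11b and CD62L with fresh blood, because activated neutrophils can stick directly to beads. If CD11b is up and CD62L down, shorten lysis and start straight after bleeding.

If recovery stays poor, try beads without cocktail on a small aliquot. Loss there means nonspecific sticking, while loss only with cocktail calls for titrating it down, watching purity, and checking for a blood-specific protocol. Ly6G positive selection or sorting is the fallback if your assay tolerates bound antibody.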